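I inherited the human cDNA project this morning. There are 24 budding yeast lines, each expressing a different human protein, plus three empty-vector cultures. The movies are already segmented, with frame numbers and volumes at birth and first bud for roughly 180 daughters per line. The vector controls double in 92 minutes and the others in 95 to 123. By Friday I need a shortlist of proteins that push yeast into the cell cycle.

I could sort by size at budding, but what would come out on top? Any protein that simply burdens the cell would. At these growth rates, daughters of one birth size take about the same time to bud, and log volume gain is just rate times time. My slowest line would fall a quarter short without any change in G1 control.

So I need minutes. I'll drop cells born in the final 100 minutes and check that at least 100 remain per line. Where the middle 80% of line and vector birth volumes overlap, I'll lay out ten equal-width bins and average the line-minus-vector differences in median G1 duration. Per-bin rank-sum tests, combined by Fisher's method at 0.001, will be my first filter. Scoring the vector cultures against each other will give me a minimum effect.

Negative scores make the shortlist, provided that size-matched gain falls too.

I'm assuming that expression burden acts like a poorer diet, which is unproven. I can at least film vector cells on carbon sources spanning these rates and see whether their curves of duration against birth size overlap.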